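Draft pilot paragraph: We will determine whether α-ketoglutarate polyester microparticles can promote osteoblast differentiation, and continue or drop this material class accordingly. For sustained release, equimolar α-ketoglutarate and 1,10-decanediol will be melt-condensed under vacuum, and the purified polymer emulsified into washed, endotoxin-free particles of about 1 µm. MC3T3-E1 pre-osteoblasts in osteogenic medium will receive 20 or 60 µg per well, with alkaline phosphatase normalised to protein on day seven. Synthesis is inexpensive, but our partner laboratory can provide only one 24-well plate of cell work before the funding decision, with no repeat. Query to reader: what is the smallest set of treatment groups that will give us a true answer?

Comparing untreated cells with two doses works well for a soluble compound, where the amount added sets exposure and the substance tested is the one being judged. Your particles must first release their cargo, and you intend to judge a whole class from one formulation.

The repeat unit is about 284 g/mol, so 60 µg contains roughly 0.2 µmol of α-ketoglutarate, or 0.4 mM in 0.5 mL after complete hydrolysis. Partial release and medium changes will leave much less, so an effect probably depends on uptake and intracellular breakdown. Pre-osteoblasts can internalise particles of about 1 µm, so size is reasonable. Breakdown is less certain, because decanediol makes a hydrophobic polyester that may release little in seven days. It also supplies one fatty diol per α-ketoglutarate, which could stress cells and mask a benefit. Either problem would give you a negative result caused by the linker.

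A free diol or inert particle control might help explain that failure, but neither would show whether another member of the class works. A polyester made with a shorter diol would test this, and synthesis is your cheap resource. Using 1,8-octanediol should reduce hydrophobicity while still allowing particles to form. Both doses are worth keeping, since the higher could be toxic and the lower insufficient.

Endotoxin is already addressed, and day seven suits alkaline phosphatase. Your protein readings will also expose substantial cell loss. However, MC3T3-E1 responsiveness varies, so an unrepeatable plate needs evidence that stimulation was detectable.

Run six groups of four wells: osteogenic medium alone, a BMP-2 positive control, decanediol particles at 20 and 60 µg, and similarly sized octanediol particles at both doses. Continue if either polymer clearly raises alkaline phosphatase without substantial protein loss, and drop the class only if both fail while BMP-2 works. A decanediol-specific false negative is unproven, but I am fairly confident the risk justifies those wells.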